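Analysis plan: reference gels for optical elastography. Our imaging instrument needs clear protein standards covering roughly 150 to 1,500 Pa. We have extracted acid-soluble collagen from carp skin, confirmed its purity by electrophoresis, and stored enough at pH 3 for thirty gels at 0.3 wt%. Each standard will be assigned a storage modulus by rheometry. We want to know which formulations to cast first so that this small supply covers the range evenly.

The usual screen would neutralize the collagen and double the crosslinker EDC upward from a few millimolar, with half as much NHS. That invites cloudy fibrils, wastes the lowest doses, and uses a ratio at which stiffness may be too irregular to interpolate.

We will instead borrow the conditions suited to 0.3 wt% tilapia collagen, above all an NHS:EDC molar ratio of 0.1. In that material, 22–100 mM EDC covers about 150–1,500 Pa, higher doses reach a plateau, and 10 mM leaves an unstable layer.

Our first casts will contain 22, 50 and 100 mM EDC with 2.2, 5 and 10 mM NHS, equal NaCl, and no neutralizing buffer. They will be mixed on ice, set overnight at 25 °C, washed in PBS, and measured at 37 °C after 24 hours.

Transfer to carp is unverified, so only our own readings will label the standards. We will interpolate further doses between adjacent readings and cast one to check the prediction. An acceptable standard must be clear, with storage modulus exceeding loss modulus throughout a frequency sweep.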